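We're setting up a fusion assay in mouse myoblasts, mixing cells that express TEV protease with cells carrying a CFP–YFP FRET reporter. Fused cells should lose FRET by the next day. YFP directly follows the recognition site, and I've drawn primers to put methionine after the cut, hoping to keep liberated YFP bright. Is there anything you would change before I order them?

Yes, redesign them to leave the P1′ glycine alone and add a charged spacer of around ten residues between the site and YFP. That can give almost total cutting while keeping YFP intact. A site touching a folded protein may be largely uncleaved a day later, and methionine, despite working in vitro, can remove most of the remaining response. You would score fused cells as unfused. This is unproven in myoblasts, so first co-express a modest amount of protease and confirm that corrected FRET efficiency falls nearly to zero.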